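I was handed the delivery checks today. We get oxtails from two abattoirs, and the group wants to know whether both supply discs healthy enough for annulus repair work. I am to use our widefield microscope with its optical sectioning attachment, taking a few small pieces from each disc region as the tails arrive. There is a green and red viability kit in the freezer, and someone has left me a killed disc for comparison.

What would a good delivery look like if I simply followed the kit? Possibly terrible. Calcein AM can fail to light up live cells in outer annulus, probably through poor penetration, while ethidium shows the dead ones regardless. I could record a few percent for tissue that is really around 90% and reject both suppliers. Small pieces won't guarantee anything, and changing microscopes won't fix a staining problem.

So I'll put the pieces through Collagenase P first, at 1 mg/mL in serum-free, high-glucose DMEM, for an hour at 37°C. They then get another warm hour, under foil, in 6.3 µM Calcein AM plus 0.8 µM ethidium homodimer-1. After two washes I'll immediately photograph at least three undamaged fields and take green as a share of all counted cells.

That killed disc will be red whether or not calcein gets in. I need a tail collected straight after slaughter, with each region reading above about 85%, before I judge any shipment.

The recipe has had little independent testing, so I'll also check whether digestion lowers red counts in the killed tissue.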